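The inhibitor BES is meant to reveal how much of a lake's methane comes from microbes called methanogens: stop them and measure the shortfall. In oxygenated water, though, BES can itself boost production, perhaps through photosynthetic bacteria. More generally, an inhibitor's side effects can be negligible in one setting and dominate in another.

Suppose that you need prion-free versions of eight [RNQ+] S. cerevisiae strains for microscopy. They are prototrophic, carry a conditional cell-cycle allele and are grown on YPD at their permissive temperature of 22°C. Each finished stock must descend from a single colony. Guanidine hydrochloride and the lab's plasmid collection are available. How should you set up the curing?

Borrowing a customary dose would mean trusting its selectivity under new conditions, where another action may govern the outcome. Guanidine is aimed at Hsp104 as BES is at methanogens, but here the extra action costs you the colonies that you came for. Although 3 mM is well tolerated at 30°C, it delays or prevents even wild-type growth near 22°C, so bare plates would not imply a need for Hsp104. The evidence is qualitative, and no reliable dose is established for that temperature.

1. Spot serial dilutions of your strains and wild type on 0, 0.5, 1, 2 and 3 mM at 22°C. Streaks can hide the inhibition.
2. Check the same plate batch with wild type at 30°C.
3. Incubate long enough to distinguish delay from failure, and take the highest dose that dependably gives separate colonies.
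4. Passage a prion-bearing reporter at that dose and temperature, then score curing off the drug against an untreated control. Days without division do not count.
5. If no dose works, transiently express dominant-negative Hsp104.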